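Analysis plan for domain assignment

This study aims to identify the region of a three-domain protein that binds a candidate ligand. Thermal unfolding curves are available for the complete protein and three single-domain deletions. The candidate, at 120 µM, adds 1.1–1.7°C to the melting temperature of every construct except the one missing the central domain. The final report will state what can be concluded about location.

All shifts are below 2°C despite a high ligand concentration. Detergents can cause equally small, domain-dependent changes, so loss of the shift will not by itself determine the assignment.

All four constructs will be rerun in replicate at about 7.5 µM with vehicle, candidate, a reference ligand, or 120 µM CHAPS, in matched buffer and DMSO. The primary comparison will be candidate versus CHAPS, each expressed as its difference from vehicle. No fixed cutoff will apply. Published detergent effects are mixed and run in both directions, so the analyst must verify their sign and extent for each construct.

Saturation will be assessed separately by surface plasmon resonance, fitting R = Rmax × C/(Kd + C) to responses at twofold concentration steps up to about 200 µM, where soluble. Calorimetry, corrected for dilution heats, will check stoichiometry.

Assignment will require saturation, plausible stoichiometry, and consistent deletion results. A nonsaturating candidate that resembles CHAPS will be reported as interacting in a domain-dependent manner, without evidence of a specific site within the tested range.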